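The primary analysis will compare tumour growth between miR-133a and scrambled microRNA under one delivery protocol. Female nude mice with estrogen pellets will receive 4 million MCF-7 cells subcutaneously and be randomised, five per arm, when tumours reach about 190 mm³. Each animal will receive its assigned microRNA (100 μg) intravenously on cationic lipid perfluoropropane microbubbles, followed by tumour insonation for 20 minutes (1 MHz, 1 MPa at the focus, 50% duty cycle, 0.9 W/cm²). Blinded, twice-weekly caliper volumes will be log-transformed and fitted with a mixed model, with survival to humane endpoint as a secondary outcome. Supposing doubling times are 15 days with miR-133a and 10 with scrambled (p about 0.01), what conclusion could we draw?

The ultrasound exposure is substantial. At 1 MHz and 1 MPa, microbubbles will collapse, and 20 minutes at a 50% duty cycle could heat the tumour or damage its vessels, slowing growth regardless of the cargo. However, both arms receive the same bubbles, RNA dose and insonation. For these physical effects to create the difference, exposure would have to differ systematically between arms, and randomisation under one protocol gives no reason to expect that. They may influence both doubling times, but the comparison still isolates the effect of the RNA sequence.

We would therefore conclude that miR-133a, delivered by this protocol, slows MCF-7 xenograft growth relative to scrambled microRNA. Doubling times of 15 and 10 days correspond to growth rates of about 0.046 and 0.069 per day, a reduction of one third. If growth remained exponential for 30 days, tumours starting at 190 mm³ would reach roughly 760 mm³ with miR-133a and 1,520 mm³ with the control, so treated tumours would still be enlarging.

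We will report the treatment-by-time coefficient and its confidence interval, with a random slope for each mouse so that the animal is the unit of replication. With blinded measurement, a p value near 0.01 is good evidence of an effect, although five mice per arm will leave its size imprecise. Time to humane endpoint will be read as supporting evidence, since it depends largely on the same tumour growth.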